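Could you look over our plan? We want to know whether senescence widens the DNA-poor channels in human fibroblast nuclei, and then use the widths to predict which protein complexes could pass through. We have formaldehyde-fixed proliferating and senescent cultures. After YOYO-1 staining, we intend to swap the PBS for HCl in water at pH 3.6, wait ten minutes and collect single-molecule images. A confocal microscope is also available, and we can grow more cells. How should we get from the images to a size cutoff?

A cutoff taken straight from those images would describe nuclei deformed by the acid swap. Even after fixation, and with almost no salt present, expect roughly 40% of the volume to disappear in ten minutes. That estimate comes from limited work on one human line, and your two cultures may contract differently, so the error need not cancel. Nor can rescaling be relied on to restore channel widths.

The most useful change is to lower the pH over hours, which greatly reduces distortion and gives cleaner localization data.

1. Grow extra coverslips for a preservation check. Pulse proliferating cells with EdU for about 12 minutes, and attach a far-red dye after fixation. Senescent cells will incorporate little EdU, so rely on nuclear volume for them.
2. Permeabilize both cultures, treat with RNase, stain with about 12 nM YOYO-1 for 45–60 minutes, and wash. Take 3D confocal stacks of the check samples in PBS.
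3. Seal the cells in PBS freshly supplemented with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The enzyme consumes oxygen and slowly generates gluconic acid. An old batch is already acidic and would act like your swap.
4. Follow the pH in a parallel preparation. It should pass below 4 at around three hours and level off near 3.7 by five.
5. Record when fluorescence is about a fifth of its starting value and separate flashes appear, using 1–2 kW/cm² near 490 nm.
6. Reimage the same check nuclei and compare volumes, focus counts and nearest-neighbor centroid distances. Expect to detect about a tenth fewer foci, which can raise spacing slightly without any swelling.
7. Measure channel widths with identical settings in both groups, applying no shrinkage factor.

Present the resulting cutoff as approximate, because confocal agreement cannot prove that the narrowest channels were preserved.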